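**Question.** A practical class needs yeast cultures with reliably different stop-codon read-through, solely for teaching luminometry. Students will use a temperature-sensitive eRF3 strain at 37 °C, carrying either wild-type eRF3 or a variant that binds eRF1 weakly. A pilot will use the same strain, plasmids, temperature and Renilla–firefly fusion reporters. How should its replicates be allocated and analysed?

**Model answer.** Unequal cell numbers are the obvious worry, but the fusion's Renilla signal corrects for them.

More subtly, the host's protein is inactivated and may persist, still binding partners. It could deny eRF1 to the variant and inflate read-through, just as self-assembling residents can conceal defects. Findings vary among laboratories, so any claim about the variant's own competence would need checking with the resident removed.

The class makes no such claim. It needs a reproducible difference in exactly this host, and any contribution from competition will be present in pilot and class alike.

Therefore spend all the replicates on this strain, for example three independent transformants per plasmid on each of three days. Express each stop-codon firefly/Renilla ratio as a percentage of its sense control, and adopt the pair if their ranges separate clearly.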